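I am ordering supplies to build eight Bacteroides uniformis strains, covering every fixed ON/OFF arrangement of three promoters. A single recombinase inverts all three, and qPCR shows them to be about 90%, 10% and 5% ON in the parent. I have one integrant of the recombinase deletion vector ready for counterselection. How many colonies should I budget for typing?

Direct screening could take thousands, since deletants will mostly inherit ON/OFF/OFF. Confirm just one, then restart flipping by introducing the recombinase on a replicating shuttle plasmid. This can erase the native skew, although the evidence covers only one enzyme, so check by PCR that all three promoters show both orientations strongly. Next, grow several cultures without selection, patch for antibiotic sensitivity, and confirm plasmid loss. Those clones are locked again. Type a batch, estimate the scarcest combination's frequency p, and budget ln(0.05)/ln(1 − p) clones. Build any persistent absentee by allelic exchange.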